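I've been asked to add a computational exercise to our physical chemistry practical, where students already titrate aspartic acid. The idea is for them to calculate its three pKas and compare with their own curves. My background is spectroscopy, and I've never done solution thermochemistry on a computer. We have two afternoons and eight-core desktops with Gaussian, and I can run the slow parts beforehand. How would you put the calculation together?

I'd have students calculate the pKas in implicit water relative to reference compounds, which cancels much of the error and keeps the analysis in a spreadsheet. They need four forms of aspartic acid: the cation, neutral zwitterion, monoanion and dianion. The protons leave mainly from the alpha carboxyl, side chain carboxyl and ammonium groups, in that order, with pKas near 2.0, 3.9 and 9.9.

Use M062X/6-31+G(d,p) Opt Freq SCRF=(SMD,Solvent=Water) throughout, with all species as singlets. Optimizing in solvent is essential because the zwitterion doesn't survive in the gas phase. Allow roughly ten minutes to an hour per job, and time one on your desktops.

Beforehand, optimize five to ten conformers of each form and keep the lowest in free energy, checking for imaginary frequencies and protons that have migrated. Also run the references: glycine's three forms for the first and third steps (pKas 2.35 and 9.78), and acetic acid and acetate for the second (4.76).

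On the first afternoon, students run the four forms from your geometries and extract the line labeled "Sum of electronic and thermal Free Energies". Keep finished outputs ready for failed jobs. For each step, they take base minus acid, subtract the same difference for the reference, and multiply by 2625.5 to convert hartrees to kJ/mol. Dividing by 5.708 and adding the reference pKa gives the prediction at 25 °C.

On the second, they simulate a titration curve and overlay their own data. They can also try the absolute route, using −1131 kJ/mol for the aqueous proton, to see what the references gained them. Warn them that errors of one or two units are normal even with references, and can be larger for the dianion, while ionic strength accounts for only a few tenths. If time is tight, give each pair one species and pool the results.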